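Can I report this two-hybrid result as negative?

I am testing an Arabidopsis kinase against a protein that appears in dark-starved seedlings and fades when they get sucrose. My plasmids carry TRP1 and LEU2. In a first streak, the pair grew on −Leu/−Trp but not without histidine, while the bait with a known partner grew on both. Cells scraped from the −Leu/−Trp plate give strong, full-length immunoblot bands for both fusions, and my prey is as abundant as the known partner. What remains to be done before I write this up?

Most people would repeat the test as a dilution series on standard dropout agar, and that is the right move for you.

Your protein's response to sucrose did make me check one thing. If the yeast proteasome rapidly clears a partner in fed cells, ordinary plates can hide real binding, and the remedy is agar containing MG-132 with a trace of SDS. However, you sampled yeast growing on ordinary agar and found plenty of both fusions. Whatever happens in seedlings, your assay is not short of prey, so you can leave the inhibitor out.

1. Pour synthetic dextrose plates of three kinds: −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Keep the two selections apart, since a weak pair may fail when it has to satisfy both.
2. Grow fresh transformants carrying your bait with the test prey, with the known partner, and with an unrelated prey.
3. Bring each culture to an OD600 of 1 and make tenfold serial dilutions.
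4. Spot all three series on every plate, so that each comparison is made on the same agar.
5. Incubate for three days at 30°C.
6. Check that all three grow about equally on −Leu/−Trp and that the known partner grows under selection. Then see whether your prey outgrows the unrelated one on either selective plate.

If it does, you have a candidate interaction that the streak missed, and a pull-down would be a sensible follow-up. If it does not, write that no interaction was detected by two-hybrid, and show your blot beside the plates. Stop short of saying that the proteins never bind, because a fusion can obstruct a binding surface and yeast may lack a plant factor that the pair needs.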